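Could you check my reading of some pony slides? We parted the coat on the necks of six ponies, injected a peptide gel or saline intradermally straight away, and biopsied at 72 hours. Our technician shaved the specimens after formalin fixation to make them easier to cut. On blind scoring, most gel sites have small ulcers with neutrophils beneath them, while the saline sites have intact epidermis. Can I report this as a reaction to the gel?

Your specimens were shaved after fixation, when the tissue could no longer mount an inflammatory response. Preparation confuses these readings when living horse skin is shaved and scrubbed days before biopsy, because microscopic ulcers and inflammation can persist even at controls that look healthy. Your ponies had no such preparation, and their intact saline sites agree with that. Go ahead with the ordinary comparison. Pair gel and saline scores within each pony, give the number of ponies affected, and report the ulcers as a local reaction to the gel at 72 hours.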